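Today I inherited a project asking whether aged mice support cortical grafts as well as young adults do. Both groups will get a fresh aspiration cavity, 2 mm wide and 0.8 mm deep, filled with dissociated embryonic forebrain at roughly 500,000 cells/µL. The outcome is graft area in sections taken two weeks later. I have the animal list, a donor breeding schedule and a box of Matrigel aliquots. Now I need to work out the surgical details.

A rushed experiment could blame age for patchy grafts that were really caused by the carrier, or lose a true age effect in the scatter. The easy mistake would be to use plenty of Matrigel so that nothing washes out of the valuable old animals. With packed cells in a confined cavity, Matrigel-to-medium ratios of 1:2 and 1:3 tend to yield uneven sizes and gaps along the wall.

My default will be 1:4. At roughly 2 mg/mL it misses the customary 3-4 mg/mL for firmness, but it generally sets, keeps the cells in place and fills more evenly. At 1:5 I would expect smaller grafts, although possibly with more vessels.

For each surgery, I need to note the protein concentration and take up the cells in chilled 20% Matrigel, using one lot for both ages. Both groups also get identical VEGF, at 20 ng/mL, and methylprednisolone, since I cannot say how much the recipe depends on them. Next I rinse until there is no bleeding, which usually takes 5-20 minutes. The dose is π × radius² × depth, or 2.51 µL here, followed by about 0.5 µL as the surrounding tissue draws off liquid. Then I leave it 10-30 minutes to set and seal it with a coverslip. If it is still fluid after ten, I keep waiting.

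I cannot take the ratio on trust, because the evidence is sparse and experience elsewhere is mixed. Old tissue might also behave differently. I will reserve animals of both ages for 1:3, 1:4 and 1:5, and examine area, variability, border gaps and cell distribution at two weeks. Vessel density gets its own comparison with each animal's intact hemisphere. Should the gel set but leave gaps, I will try less Matrigel first. Once I have chosen, both ages will receive the same ratio.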